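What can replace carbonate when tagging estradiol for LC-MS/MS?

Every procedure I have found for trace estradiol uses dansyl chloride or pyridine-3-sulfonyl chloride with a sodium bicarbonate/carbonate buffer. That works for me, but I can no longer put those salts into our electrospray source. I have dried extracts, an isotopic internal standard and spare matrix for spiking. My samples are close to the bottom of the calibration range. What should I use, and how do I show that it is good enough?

Use quinuclidine in acetonitrile. With either of your reagents, it should give about as much product as the buffer does.

Most people would reach for 4-dimethylaminopyridine (DMAP), but plan on getting only around two thirds of your usual product with dansyl chloride and less than half with pyridine-3-sulfonyl chloride if you do. Halving the signal at the same noise doubles your quantification limit. You could easily miss this, because the internal standard shrinks along with the analyte and the calculated concentrations still look right.

Here is how I would set it up.

1. Dissolve quinuclidine, as the free base, in acetonitrile and add it to your dried extract with the sulfonyl chloride. You need enough to take up the HCl produced, and one equivalent more if the reagent comes as a hydrochloride.
2. Make your first attempt at 60 °C for 15 minutes. That is suitable for dansyl chloride, but confirm it if you pick the other reagent.
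3. Try several base concentrations and times on replicate spiked extracts, and settle where further increases add no signal.
4. Run the same quantity of estradiol with your old buffer, since a reaction can level off at poor conversion. Put both sets through identical desalting.
5. Work out 100 × (quinuclidine product area)/(buffer product area), looking for roughly 100%. Use raw areas here, because internal standard ratios cancel the very loss you are checking for.
6. Inject a reaction blank while infusing ready-made derivative after the column. A drop where your product elutes reveals ion suppression, which could otherwise be mistaken for poor conversion.
7. Switch the early-eluting base to waste, and establish your quantification limit in real matrix.

The recommendation has not been widely tested and its mechanism is unsettled, so do not skip the benchmark. Matching it also does not prove the reaction is complete, which requires measuring unreacted estradiol. Reconsider the base whenever you change analyte or reagent. DMAP does work, for instance, for tagging estradiol with the activated aryl fluoride MPDNP-F.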